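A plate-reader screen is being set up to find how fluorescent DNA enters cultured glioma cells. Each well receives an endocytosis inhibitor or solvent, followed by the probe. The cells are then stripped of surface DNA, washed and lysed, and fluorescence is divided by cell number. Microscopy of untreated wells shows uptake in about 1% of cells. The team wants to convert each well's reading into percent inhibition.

Start with what the lysate contains. If a fraction f of N cells each takes up an amount q, a control well holds Nfq. A drug leaves a proportion r of that uptake, but may also make a fraction d of cells leaky, each retaining kq despite stripping. The treated well holds Nfqr + Ndkq. Dividing by the control gives

R ≈ r + kd/f.

Thus 1 − R measures inhibition only when kd/f is negligible. With f = 0.01 and k = 1, leakage in 1% of cells conceals a complete block, and leakage in 10% gives about ten times the control signal.

To use this, count f in stripped controls, estimate d with an impermeant dye present alongside the probe, and estimate k from cell brightness. To detect a halving, you might require kd/f below 0.1, which here means d below 0.1%. Otherwise lower the dose, switch drugs or sort intact cells. Repeat for every cell line, since the damaging drugs differ.

This simple model has not been validated, so compare readings with positive-cell counts, and name a route only when independent inhibitors repeatedly reduce uptake.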